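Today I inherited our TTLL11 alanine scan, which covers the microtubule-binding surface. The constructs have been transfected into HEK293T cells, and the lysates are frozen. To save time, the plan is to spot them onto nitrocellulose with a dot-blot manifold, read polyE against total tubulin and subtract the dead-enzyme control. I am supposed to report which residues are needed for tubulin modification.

A dot pools every glutamylated protein. In these cells, that includes an unidentified TTLL11 substrate that stays modified when microtubule binding fails, so important residues could look dispensable. Dead enzyme never generates that signal, so subtracting it won't help. I need gels that resolve this substrate between α- and β-tubulin. I will identify both tubulins with their own antibodies and quantify polyE at β, excluding the middle band. Since the evidence is only qualitative, I will include binding-defective I594W to check that β fades while the middle band remains.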